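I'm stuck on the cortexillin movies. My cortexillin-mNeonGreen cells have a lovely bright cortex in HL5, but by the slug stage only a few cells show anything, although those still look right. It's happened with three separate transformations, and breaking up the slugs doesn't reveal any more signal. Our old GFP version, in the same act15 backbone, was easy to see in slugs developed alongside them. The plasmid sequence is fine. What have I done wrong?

Probably nothing. With three transformations failing and GFP working in the same backbone, the likeliest culprit is mNeonGreen's free C-terminus. In Dicty, fusions ending in mNeonGreen can go mostly dark by the slug stage, possibly through degradation. I'd make the slug movies with your GFP version.

If you need mNeonGreen, build mNeonGreen, then a linker, then cortexillin. If the tag must come last, use the yellow protein Achilles with your GFP settings. The effect may not hold everywhere, so compare old and new constructs for brightness and localization in growing cells and slugs.

Check codon usage too, since a correct sequence can still translate poorly in Dicty. The few bright cells may simply carry the most plasmid, so keep selection on until starvation, but bright clones or a knock-in are unlikely to rescue the same fusion.

Before rebuilding, blot both strains for their tags at 0 and 16 h. A vanishing mNeonGreen band means reduced synthesis or degradation, free tag means cleavage, and an unchanged band points to a fluorescence problem that recoding won't fix.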